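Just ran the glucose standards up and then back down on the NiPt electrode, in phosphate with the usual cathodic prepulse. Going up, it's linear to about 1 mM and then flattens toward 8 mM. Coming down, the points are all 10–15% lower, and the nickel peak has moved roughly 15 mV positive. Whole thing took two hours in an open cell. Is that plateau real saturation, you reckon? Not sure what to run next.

The plateau is probably real, with some drift on top. A 10–15% loss is too small to explain flattening between 1 and 8 mM. It may not be saturation of the metal sites, though. The prepulse makes a limited supply of hydroxide, which both the phosphate and glucose oxidation consume, so you could be running out of local alkalinity.

The lower return points most likely reflect fouling, possibly gluconate bound to oxidized nickel, or some nickel loss. The 15 mV shift could be reference drift, a changed film or a slightly lower surface pH, since a quarter of a pH unit would do it. Carbon dioxide uptake should matter little in neutral phosphate, and evaporation would tend to raise the readings.

I'd run these next, in a covered cell:

- Check the reference against a spare, then measure 0.5 mM in fresh buffer on the used electrode. Recovery points to the old solution. If it stays low, hold at about −0.2 V vs Ag/AgCl for 60 s to encourage bound product to leave, and repeat in fresh solution with the prepulse. Recovery then suggests fouling, while a persistently smaller nickel peak in the blank suggests nickel loss or stubborn fouling.
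- On a fresh electrode, run 0.25, 0.5, 1, 2, 4 and 8 mM in shuffled order, with a 0.5 mM check after every two. Add that hold after every scan, before changing solution, since the prepulse alone doesn't prevent fouling. The checks will show whether it helps. If the plateau survives correction against them, it's real.
- Compare 0.5 and 8 mM with the prepulse doubled, or with half the phosphate concentration. If the high standard gains proportionally more, hydroxide supply is the limit. An unchanged ratio favors site saturation.

Keep the delay after the prepulse identical and don't stir, because the alkaline layer disperses quickly. If you've been reading at a fixed potential, reanalyze today's scans by peak height first, as the shift alone could explain some of the loss.

If you just need a working assay, dilute samples to about 0.2–0.8 mM and bracket them with standards. A linear range ending near 1 mM is perfectly usable. For more range at the cost of a higher detection limit, try plotting the oxidation peak current divided by the magnitude of the nickel reduction peak, which keeps shrinking as glucose consumes NiOOH.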